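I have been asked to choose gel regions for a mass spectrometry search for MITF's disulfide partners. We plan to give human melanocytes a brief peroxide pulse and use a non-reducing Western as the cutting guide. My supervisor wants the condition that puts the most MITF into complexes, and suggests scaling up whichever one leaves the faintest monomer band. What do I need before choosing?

The faintest monomer could mislead me. In these cells that band can nearly disappear although most MITF detected after in-gel reduction ran at monomer size. Reducing the lysate would erase the sizes I need.

I'll run a diagonal gel: separate unreduced lysate, soak the excised lane in 500 mM DTT for 15 minutes at 65 °C, rerun it crosswise under reducing conditions and blot. Spots below the diagonal locate complexes. They won't give me fractions of total MITF, since large species may be recovered poorly. I'll pick a condition showing those spots and cut at their first-dimension positions.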